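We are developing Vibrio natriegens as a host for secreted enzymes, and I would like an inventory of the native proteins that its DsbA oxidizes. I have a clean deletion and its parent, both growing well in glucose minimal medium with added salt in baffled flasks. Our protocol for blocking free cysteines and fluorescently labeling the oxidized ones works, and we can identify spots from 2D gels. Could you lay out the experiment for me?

The usual design compares the strains in equally aerated flasks, but it can miss real substrates. Some periplasmic proteins form disulfides without DsbA when oxygen is plentiful. If that reaction outpaces growth, they look almost normal in the mutant. You need to limit oxygen to expose them.

1. Grow both strains in screw-cap tubes filled completely with your medium and sealed. Run a pair of baffled flasks at the same time, and replicate all four cultures independently.
2. Start thinly so that most protein is made after oxygen drops. An OD600 of 0.01–0.02 without shaking is a sensible but untested choice.
3. Track growth in spare tubes, leaving the sample tubes shut. Collect at OD600 0.4, or sooner if the curve starts to flatten.
4. As soon as a cap comes off, pipette 1.8 mL into 200 µL of ice-cold 100% (w/v) TCA. Leave it on ice for at least 20 minutes. Treat the flask samples identically.
5. Block, reduce, label and run your gels. Scale label and stain to several abundant cytoplasmic proteins, such as EF-Tu and GroEL. Scaling to total label would shrink the differences, since substrates supply much of it.
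6. Work out label per protein for every spot, then divide parent by mutant separately for tubes and flasks.
7. Shortlist reproducible ratios of 1.5 or more, and look for envelope localization and conserved cysteine pairs. Examine vanished spots too, since unoxidized substrates may be degraded.

This approach rests on limited work in E. coli, so pilot it in your species. A likely substrate should stay oxidized in the sealed parent and lose more label in the sealed mutant than in the aerated one. Sealing also changes metabolism, so use the flask results to judge what needs DsbA under aerated production conditions.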